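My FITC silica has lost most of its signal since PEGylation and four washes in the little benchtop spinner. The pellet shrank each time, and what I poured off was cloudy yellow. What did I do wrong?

You most likely poured the particles away. Cloudy yellow supernatant and a shrinking pellet mean they were still suspended. PEG keeps particles well dispersed, so they become harder to pellet, and a little spinner often manages only about 2,000 g.

If you kept the washes, pool them and spin harder to recover the material. Try 15,000 to 20,000 g for 20 to 30 minutes for particles around 100 nm. Pipette off the supernatant, since PEGylated pellets are loose, and keep it until you have checked your yield. Two or three washes are usually enough. For particles around 50 nm or smaller, use an ultracentrifuge, a 100 kDa centrifugal filter or dialysis.

If the liquid is clear but still yellow after a hard spin, some dye may have leached too. Fluorescence passing through the centrifugal filter would confirm that, in which case shorten the PEGylation and limit time in alkaline water. Compare brightness at the same particle concentration and pH, because FITC dims considerably below pH 7.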